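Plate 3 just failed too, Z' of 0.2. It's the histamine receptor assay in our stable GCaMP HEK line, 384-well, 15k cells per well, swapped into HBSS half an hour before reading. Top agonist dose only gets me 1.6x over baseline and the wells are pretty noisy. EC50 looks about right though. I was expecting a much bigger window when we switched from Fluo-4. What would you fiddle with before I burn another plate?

I'd look first at the buffer swap. HEK cells detach easily and respond to shear with calcium transients, which could give you both noisy wells and a raised baseline. The normal EC50 suggests the receptor is fine. GCaMP doesn't necessarily beat Fluo-4 on a plate reader, but 1.6x leaves room to improve.

Before running another plate, put a few wells under a fluorescence microscope before and after the swap, then add histamine followed by 5 µM ionomycin. That should separate the main suspects:

- If the swap leaves bare patches or bright cells, use poly-D-lysine plates, dispense slowly against the wall and leave 10 µL behind at each wash. Rest the plate for 45 to 60 minutes at reading temperature.
- If both responses are weak, check that your HBSS contains calcium and magnesium. I'd use 1.3 to 2 mM calcium with 20 mM HEPES at pH 7.4.
- If cells respond strongly but the reader shows little, background is probably compressing the ratio. GCaMP is dim at rest, so residual medium matters. Use black, clear-bottom plates, read from below and subtract parental-cell wells. Read about once a second through the addition to catch the peak.
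- If only some cells light up with ionomycin, the line is mixed or silencing. Thaw an early passage under selection, then sort or reclone if needed.
- If ionomycin works well but histamine doesn't, check receptor expression and coupling. H1 couples to Gq, while the other subtypes usually need a promiscuous or chimeric G protein.

Next, use a few columns to compare your current swap with a gentle one at 10k, 15k and 20k cells, aiming for a just-confluent monolayer. Include buffer-only additions, and slow the dispenser if they spike. Leaving freshly seeded plates at room temperature for 30 minutes also helps even out the wells.

Go back to full plates once 16 high and 16 low controls give a Z' above 0.5. Fluo-4 remains your fallback while you reclone.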